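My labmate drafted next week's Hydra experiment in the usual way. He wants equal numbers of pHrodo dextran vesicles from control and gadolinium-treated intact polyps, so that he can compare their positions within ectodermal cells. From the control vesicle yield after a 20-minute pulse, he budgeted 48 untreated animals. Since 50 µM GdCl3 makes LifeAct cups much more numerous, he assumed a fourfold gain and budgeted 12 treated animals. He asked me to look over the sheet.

The control calculation is sound, but the treated group should also have 48 animals. With 12, he should expect about a quarter of the vesicles he wants.

His multiplier comes from the wrong stage. LifeAct shows cups, whose number depends on how often they start and how long they last. Vesicle yield depends on how many close. In intact Hydra, 50 µM GdCl3 markedly increases cups, yet filled macropinosomes show no detectable increase after a 20-minute pulse. Stalling, failed closure or poor acidification could each explain this, and the question remains open.

The evidence covers only one dose and pulse length, so he can reasonably test for a modest gain. He should pulse both groups in parallel with 5 µg/ml dextran, wash, relax in 2% urethane and image immediately. He needs at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. Only a gain in that assay would justify a smaller group. Either way, he should count vesicles in his first treated batch before continuing.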